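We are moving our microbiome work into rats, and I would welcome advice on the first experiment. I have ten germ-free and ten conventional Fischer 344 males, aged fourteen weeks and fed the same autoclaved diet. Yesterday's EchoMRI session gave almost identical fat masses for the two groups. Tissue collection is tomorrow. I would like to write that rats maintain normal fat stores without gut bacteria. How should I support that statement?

Use tomorrow's collection to weigh fat pads, and let those weights decide the claim. Germ-free rats have greatly enlarged caeca. In mice, EchoMRI appears to mistake an unpredictable share of caecal contents for fat, so your matching readings could hide leaner germ-free rats.

1. Ask one colleague to record body weight, excise and weigh the full caecum, and code the carcass.
2. Ask another, unaware of group and caecal size, to collect and weigh interscapular brown, inguinal and visceral fat within agreed boundaries.
3. For each pad, fit grams of fat = intercept + group effect + slope × (body weight − full caecal weight).
4. Claim similar adiposity only if the confidence intervals exclude differences that would matter biologically.

The subtraction in step 3 corrects body size only, leaving the scanner's fat estimate as doubtful as before. Scanning again after excision is also unsafe, because it can push conventional animals' readings upwards.

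The evidence comes from mice, and the error's size in rats is uncertain. Check whether your germ-free rats scan fatter than controls with equal total pad weight.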